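When you measure endogenous TDP-43 by fluorescent western blot, a clear full-length band does not show that your blot can detect the scarce 35 kDa fragment. In cleared RIPA lysates of SH-SY5Y cells, Abcam ab57105 detects both, although the 35 kDa band is faint. Proteintech 10782-2-AP detects full-length protein but does not reliably detect the fragment, in these cells or in iPSC-derived neurons. This contrast rests on limited, qualitative evidence, and results differ between labs, so check it in your own samples.

Missing the band can hide a real effect. In SH-SY5Y cells, 24 hours of the GSK3 inhibitor CHIR99021 lowers it by more than half, with no clear change in full-length protein. A blot showing only full-length protein would suggest that nothing happened.

Why the antibodies perform differently is unknown. They may differ in sensitivity to the fragment, or the gap may come from blot conditions, since they need different secondaries. A cross-reacting band has not been excluded either.

When the fragment matters, ab57105, a mouse monoclonal, is a workable starting point. Conditions that work are a 4–12% gel, wet transfer to PVDF, primary at 1:1,000 overnight at 4°C, and a near-infrared anti-mouse secondary. Expect to need an overexposed view to see the fragment.

Before relying on either antibody, probe duplicate lanes of the same vehicle, treated and TDP-43 knockdown lysates with each, and view both blots overexposed. Look for a 35 kDa band that falls with knockdown and is strong enough in vehicle lanes to stay measurable after the drop you want to detect. A fall with knockdown supports the band's identity without proving it, because knockdown also inhibits GSK3 in SH-SY5Y cells.

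Quantify each band from raw data in which it is unsaturated, subtracting local background and checking that the bright 43 kDa band does not spill into the fragment's region. Report full-length protein relative to a loading control, and the fragment relative to both the loading control and full-length protein.

For full-length protein alone, either antibody serves. An advantage for ab57105 is not established in neurons or tissue, in insoluble fractions, or where the fragment is abundant, so run the same comparison there.

Let that comparison decide. If only one antibody gives a measurable 35 kDa band that falls with knockdown, use it. If both do, use either. If neither does, report the fragment as undetected, not absent.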